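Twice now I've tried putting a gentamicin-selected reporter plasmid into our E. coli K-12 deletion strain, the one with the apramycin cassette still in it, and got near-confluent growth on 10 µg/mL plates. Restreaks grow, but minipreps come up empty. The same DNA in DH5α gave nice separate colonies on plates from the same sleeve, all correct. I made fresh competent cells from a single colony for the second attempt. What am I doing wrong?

Your apramycin cassette is almost certainly making the strain gentamicin resistant. The usual gene, aac(3)IV, encodes an enzyme that inactivates both drugs, so untransformed cells grow and give empty minipreps. The DH5α result shows that your DNA and plates are fine, and fresh competent cells would carry the same resistance.

To confirm it, streak the untransformed deletion strain on the same gentamicin plates beside its parent and plain DH5α. If only the deletion strain grows overnight, you have your answer. If the parent grows too, check it for another resistance marker or a stock mix-up.

There are three good ways forward:

- Remove the cassette if it has FRT sites, as those from pIJ773 do. Transform with pCP20, select on 100 µg/mL ampicillin at 30 °C, then grow without drug at 42 °C to induce FLP and lose the plasmid. Streak for single colonies, keep one sensitive to apramycin, ampicillin and gentamicin, and check the scar by PCR. This takes under a week and is my choice if you have several gentamicin plasmids to use.
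- Change the reporter's marker if the cassette can't be excised or you only need this one construct. Chloramphenicol at 25 µg/mL or carbenicillin at 100 µg/mL avoids the cross-resistance. Check the map first, since a second marker on the backbone would let you select today.
- Rebuild the deletion with another marker if the reporter must stay as it is. For a nonessential single gene, P1 transduction of the Keio kanamycin allele into your parent is usually easiest, and that marker leaves cells gentamicin sensitive.

I wouldn't raise the gentamicin or screen more colonies from these plates. Any selective window is likely to be unreliable, and you would have little pressure to maintain the reporter during experiments.

On the next transformation, plate a no-DNA control, which should stay blank, and use colony PCR before doing minipreps.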